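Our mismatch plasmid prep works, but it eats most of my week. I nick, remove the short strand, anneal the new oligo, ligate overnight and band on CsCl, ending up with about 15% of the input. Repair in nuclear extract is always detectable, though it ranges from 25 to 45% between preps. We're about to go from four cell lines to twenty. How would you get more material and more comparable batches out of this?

I'd make one large, pooled batch for all twenty lines and replace CsCl with T5 exonuclease, which removes nicked, gapped and linear DNA. Pilot it against your banded material, then scale up and freeze single-use aliquots.

Check each step on an ethidium gel to locate the losses. If closure is poor, use fresh ATP and about a tenfold excess of phosphorylated oligo. Remove the old strand with excess complementary oligo, since reannealing creates homoduplex that survives either purification and could explain your variability.

Before pooling, confirm mismatch content by diagnostic digest and, if you add a strand-directing nick, do so after the exonuclease and check completion. Normalize every run to one reference extract, with a repair-deficient control. If T5 disappoints, pool several ligations into one CsCl spin.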